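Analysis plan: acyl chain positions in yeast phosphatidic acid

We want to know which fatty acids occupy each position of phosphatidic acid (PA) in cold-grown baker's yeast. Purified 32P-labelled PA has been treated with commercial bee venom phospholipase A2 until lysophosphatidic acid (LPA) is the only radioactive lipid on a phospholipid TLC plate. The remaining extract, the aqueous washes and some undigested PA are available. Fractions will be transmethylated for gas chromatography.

The natural first move is to scrape the LPA as the sn-1 fraction and the material near the front as the sn-2 fatty acids. That assumes there are only two products. Bee venom preparations can also dephosphorylate LPA, giving monoglyceride that carries an sn-1 chain, has no 32P and runs near the front. Its chains would be assigned to the wrong position despite a clean autoradiograph.

We will therefore resolve the extract in hexane/diethyl ether/acetic acid, about 60:40:1, locating bands with primuline and monoglyceride, diglyceride and fatty acid standards. Only the resolved fatty acid will represent sn-2. Monoglyceride will be analysed separately and combined with LPA for sn-1, provided no diglyceride suggests that PA itself was dephosphorylated.

The evidence for a contaminating phosphatase is indirect and comes from a PA analogue, so we will measure the loss here. After butanol removes LPA from the washes, phosphate counts above a no-enzyme control, divided by input counts, will give the fraction dephosphorylated. If this is appreciable, we will repeat the digest with purer enzyme.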